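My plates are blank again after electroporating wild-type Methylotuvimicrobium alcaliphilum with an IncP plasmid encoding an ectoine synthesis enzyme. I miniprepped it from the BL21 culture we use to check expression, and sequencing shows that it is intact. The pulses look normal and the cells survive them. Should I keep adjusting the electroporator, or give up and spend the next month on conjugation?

First remake the plasmid in Dam⁺ Dcm⁺ E. coli, such as TOP10. BL21 naturally lacks Dcm methylation, and DNA from such hosts can give no transformants in this species despite a correct sequence and a good pulse. The evidence is limited, and BL21's unsuitability is inferred from its genotype, so test equal amounts of both preparations together.

If yields remain poor, consider a recipient cured of its native plasmid. That plasmid appears to hinder IncP vectors even during conjugation, so changing the delivery route alone may not help. Curing's benefit for electroporation remains unconfirmed.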